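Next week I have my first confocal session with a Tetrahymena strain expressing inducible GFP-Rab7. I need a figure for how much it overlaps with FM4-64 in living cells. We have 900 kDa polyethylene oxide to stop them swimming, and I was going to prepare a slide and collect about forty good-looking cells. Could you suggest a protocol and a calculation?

Plan on several slides, and choose cells by their dye pattern. The longer Tetrahymena stay mounted, especially in your polymer, the more of them show apparent multivesicular phagosomes. These concentrate FM4-64 and could distort overlap even in good-looking cells.

Induce just enough to see GFP. Reduce autofluorescence with two hours in 0.2% yeast extract plus 0.003% iron EDTA. Stain for five minutes with 5 µM FM4-64, pellet, resuspend, and mix 1:1 with 6% polyethylene oxide immediately before mounting.

Spend the first slide learning to recognize the bodies. They are phagosome-sized and contain smaller vesicles, and you should distinguish them from ordinary food vacuoles and posterior endosome clumps. Fix your rejection criterion, and replace later slides before the bodies become widespread.

Most importantly, inspect every candidate from top to bottom with only the dye displayed. Accept it only if it has few or none, and tally those you reject.

Acquire single planes in both channels simultaneously and threshold each separately. For each channel, report summed intensity where the masks intersect divided by summed intensity in its own mask. The bias has no established size, so check your scores for drift with mounting time.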